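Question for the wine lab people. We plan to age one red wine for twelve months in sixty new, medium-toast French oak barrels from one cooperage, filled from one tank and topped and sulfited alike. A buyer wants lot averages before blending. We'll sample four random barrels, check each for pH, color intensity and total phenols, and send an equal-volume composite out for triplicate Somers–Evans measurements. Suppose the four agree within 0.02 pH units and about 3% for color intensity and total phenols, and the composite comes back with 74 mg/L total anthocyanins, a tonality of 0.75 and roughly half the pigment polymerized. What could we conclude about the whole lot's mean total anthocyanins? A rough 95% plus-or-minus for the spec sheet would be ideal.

Four random barrels out of sixty, pooled in equal volumes, give a fair estimate of the lot mean if the barrels hold similar amounts. One tank, one cooperage and uniform handling leave me no reason to stratify. So 74 mg/L is a sensible center, but pooling erases the spread between barrels, and triplicates only show how well the assay repeats.

Could I borrow the spread from the individual checks? Matching pH makes it unlikely that acidity is disguising color differences. In a young red, where free anthocyanins make up most of the pigment, matching color and phenols would also suggest matching anthocyanins. But this wine will have spent a year in oak, and half its pigment is polymerized.

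Barrels admit oxygen at different rates, which affects how quickly free anthocyanins become polymeric pigment. Those products remain colored and still absorb at 280 nm. Two barrels could therefore agree within 3% on both checks while differing considerably more in remaining anthocyanins. I don't know that they will, but these checks cannot exclude it.

The Somers–Evans total doesn't escape this, because it subtracts a polymeric contribution from the acidified color. At this age that subtraction is large, so the answer depends strongly on how far conversion has gone. A tonality of 0.75 is plausible for the age and doesn't suggest spoilage, though a pooled value says nothing about uniformity.

I would report about 74 mg/L by Somers–Evans on a four-barrel composite, and I am confident that this design supports no 95% interval. To get one, send the same four samples separately instead of pooling them. Then quote their mean plus or minus about 1.5 times their standard deviation, which allows for three degrees of freedom and the finite lot. Assuming roughly normal variation among barrels, that is a figure I would put on the spec sheet.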